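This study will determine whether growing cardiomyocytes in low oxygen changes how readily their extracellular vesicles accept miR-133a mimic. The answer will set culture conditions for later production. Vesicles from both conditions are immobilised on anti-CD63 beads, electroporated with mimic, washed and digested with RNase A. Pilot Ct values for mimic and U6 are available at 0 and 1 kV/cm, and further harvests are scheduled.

The primary analysis will use only samples blocked with poly(A) carrier RNA, at 25 µg/mL for 5 minutes at room temperature, before mimic addition. Unblocked beads retain mimic through cleanup, driving pulsed-to-unpulsed ratios toward one and potentially making different cultures look equivalent. The pilot values will therefore not inform the production decision.

Each new harvest will be tested at 0, 1 and 3 kV/cm. The highest field is expected to load most and will be used for the main comparison, provided it does not arc.

Enrichment will be calculated as E_mimic^ΔCt_mimic / E_U6^ΔCt_U6, where E denotes per-cycle amplification and ΔCt is unpulsed minus pulsed. Log enrichment will be compared across independent harvests with matched bead amounts, vesicle input and storage. Unpulsed signals will also be reported, since unequal background alone can change enrichment.

Because the settings derive from one experimental system, interpretation requires that blocking reduce unpulsed signal, enrichment increase with field, and detergent plus nuclease remove the gain. Spike-in-normalised beads without vesicles will be monitored but not subtracted, as they overestimate adsorption. No conclusion about functional delivery will be drawn.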